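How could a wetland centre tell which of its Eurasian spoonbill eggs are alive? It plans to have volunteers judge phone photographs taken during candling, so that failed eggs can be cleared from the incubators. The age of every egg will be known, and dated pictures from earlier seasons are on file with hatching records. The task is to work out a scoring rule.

A candling photograph shows a structure only if it is present at that age and enough light gets through to reveal it. The rule follows from those two conditions.

First, an unseen feature is not necessarily evidence of death. In crested ibis eggs, vessels appear around Days 13–20 and then regress in healthy embryos. The poultry rule that no vessels means no life therefore cannot be applied at every age. Shell pigment and image quality may hide vessels as well.

Second, other features carry information. The air cell lies at the blunt end and appears as a bright area against the contents. In phone photographs of crested ibis eggs, its boundary sharpens over Days 7–12. A sharp boundary strongly favors life, and later blurring favors death or infertility. A uniformly dark, distinctly bordered shadow at the opposite end also favors life. For spoonbills, take the boundary as a candidate sign of unknown accuracy.

Third, absence counts only at ages when living eggs normally show the feature. Eggs that eventually hatched were alive in every earlier picture, so they supply the timetable. Sort their archived photographs by day, and note when sharp boundaries and vessels are usually visible. Expect an early stretch without them. Wherever these successful eggs often lack a feature, give its absence no weight.

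Fourth, scorers need comparable views. Photograph both ends daily in darkness over a heat-free lamp, in under 3 minutes. Have volunteers record boundary, shadow and vessels beside archive pictures of the same age.

Finally, discarding is irreversible, and even with ibis eggs novices err on about one call in five or six. The centre should therefore flag a spoonbill egg when it lacks the signs normal for its age, keep it warm, and remove it only after further candling supports death through arrested growth, shifting shadows or fluid entering the air cell on tilting.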